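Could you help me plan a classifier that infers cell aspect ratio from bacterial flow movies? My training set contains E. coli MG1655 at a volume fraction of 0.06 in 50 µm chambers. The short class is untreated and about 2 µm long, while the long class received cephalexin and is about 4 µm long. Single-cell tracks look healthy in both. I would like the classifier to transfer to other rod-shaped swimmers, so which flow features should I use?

Your long class consists entirely of cephalexin-treated cells with intact flu. Such elongation can sharply increase Antigen 43 clumping despite healthy individual tracks, so the classifier might learn stickiness.

Before selecting features, examine both classes for aggregates at 0.06 after a full movie's duration. If this adhesin produces clumps, rebuild both classes in Δflu. Establish that the untreated mutant retains parental flow and chemotaxis, and that the treated mutant swims normally as separate cells. Avoid assuming that stronger flow means longer cells, since dispersed long cells can show equal or weaker collective motion.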